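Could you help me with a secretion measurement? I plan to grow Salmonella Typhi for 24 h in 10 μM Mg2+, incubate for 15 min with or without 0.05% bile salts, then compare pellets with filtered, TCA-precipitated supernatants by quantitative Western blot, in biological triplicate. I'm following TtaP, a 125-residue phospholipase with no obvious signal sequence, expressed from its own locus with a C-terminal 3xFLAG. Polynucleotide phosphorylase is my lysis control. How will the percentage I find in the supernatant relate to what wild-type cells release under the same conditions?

If the percentage proved wrong despite a clean lysis control, the unseen step would most plausibly be tagging, since every sample carries the same fusion. A 3xFLAG could mask a C-terminal export signal and leave TtaP in the pellet. That requires export to depend strongly on a free C terminus, however, and lacking a signal peptide is little evidence for this. Low magnesium followed by bile points towards the TtsA-dependent route, in which local cell-wall remodelling and outer-membrane perturbation permit release, with no known C-terminal recognition step. Type III signals, an alternative, are N-terminal. Substantial trapping is therefore possible but unlikely.

Polynucleotide phosphorylase would also miss losses during filtration and TCA precipitation. A fusion of roughly 17 kDa should precipitate adequately, and with a low-binding filter and carrier, losses should trim the percentage without changing the interpretation. Because bile salts aid TCA precipitation, adding the same deoxycholate carrier to both filtrates keeps recovery comparable.

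The measured percentage should reasonably approximate wild-type release, perhaps slightly low from handling, provided both fractions are scaled to equal culture volumes and polynucleotide phosphorylase stays in the pellet. If the cells are resuspended before treatment, it describes release during those 15 minutes only.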